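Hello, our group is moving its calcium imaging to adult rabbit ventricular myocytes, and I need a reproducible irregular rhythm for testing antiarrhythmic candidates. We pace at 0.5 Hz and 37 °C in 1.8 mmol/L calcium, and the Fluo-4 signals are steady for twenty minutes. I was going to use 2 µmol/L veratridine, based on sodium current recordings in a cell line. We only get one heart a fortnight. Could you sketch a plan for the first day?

Spend that day titrating veratridine from nanomolar levels, with unpaced transients as your readout. In mouse cells at 1 Hz, roughly 20 nmol/L can be enough. Even that figure is weakly established, and your species and conditions differ, so treat it only as a place to begin.

Channel recordings can overstate the requirement a hundredfold or more, probably because they miss the sodium and calcium that accumulate during repeated beating. Starting at 2 µmol/L risks irreversibly overloading scarce cells.

Choose cells with no spontaneous activity and superfuse 20 nmol/L for several minutes. Film the last 50 seconds continuously at 20 Hz or more, and count peaks occurring apart from logged stimuli. Step up modestly if there are none, and step down in fresh cells if contracture develops. Adopt a concentration that maintains events in living cells for a full experiment.

For each candidate, bracket the combined treatment with periods of veratridine alone in the same cell. Report 1 − (mean count with candidate)/(mean count without), provided events return afterward.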